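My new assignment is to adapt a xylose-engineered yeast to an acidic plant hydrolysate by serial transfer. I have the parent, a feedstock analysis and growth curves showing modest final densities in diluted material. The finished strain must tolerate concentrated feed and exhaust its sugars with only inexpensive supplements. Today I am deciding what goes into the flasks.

Matching the factory recipe everywhere is tempting, but poorly fed cells may quit before xylose, their last course, leaving me selecting only hardiness. I will therefore grow most lines dense with 10 g/L yeast extract and keep a few on urea and minerals. Every passage starts at OD600 0.1 or less, so numbers alone cannot protect them. Only some enriched isolates will manage on cheap nutrients, so I will screen in concentrated production medium for xylose removal and biomass. The evidence is slim, and tracking sugars in both groups will check it.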